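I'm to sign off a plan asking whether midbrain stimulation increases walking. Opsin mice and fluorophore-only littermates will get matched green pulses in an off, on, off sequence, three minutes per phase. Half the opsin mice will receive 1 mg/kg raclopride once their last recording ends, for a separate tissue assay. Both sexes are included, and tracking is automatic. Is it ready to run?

A treatment goes to the experimental group and never to its controls, which makes me pause. Something inert at rest can become active in an altered state. A peptide that unhooks sodium channels from their anchor, for instance, seems useless in resting sensory neurons but cuts the current in sensitized ones.

My equivalent would be the laser. Under raclopride, even opsin-free mice can speed up when it comes on, so a rise in drugged opsin mice proves little without equally drugged controls.

For that to happen, though, the drug has to be in the animal while light is delivered and movement scored. Here the injection follows the last recording, so it can't touch any of the walking data. The controls match the opsin mice throughout the period that counts.

I'll approve the plan as written, and compare the groups on light-on minus baseline distance per minute.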